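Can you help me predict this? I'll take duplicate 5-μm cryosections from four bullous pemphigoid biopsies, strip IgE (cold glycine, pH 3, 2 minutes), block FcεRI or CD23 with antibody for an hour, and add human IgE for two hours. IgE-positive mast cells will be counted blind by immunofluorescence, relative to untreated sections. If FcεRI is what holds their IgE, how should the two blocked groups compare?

The step to check is the pH 3 strip, because the experiment depends on receptors releasing their IgE and then binding it again. If acid destroyed FcεRI, fresh IgE would fail to attach, which would look like blockade. That would require lasting damage from only two minutes in the cold. Brief acid treatment is a standard way to unload this receptor for resensitisation, and its disulfide-stabilised IgE-binding domains should work again at neutral pH.

Both blocked groups also receive the same strip. Any receptor loss would lower their counts together and could not make the anti-FcεRI sections selectively dark. Good reloading in the CD23-blocked sections will itself show that the receptors survived, so acid damage is no reason to change the prediction.

If FcεRI holds the IgE, the FcεRI-blocked sections should have far fewer IgE-positive mast cells than the CD23-blocked sections. In the former, the antibody occupies the newly emptied receptors and keeps the added IgE off, leaving counts at a small fraction of those in untreated sections. A few positive cells may remain because neither stripping nor blocking is usually complete. In the latter, FcεRI stays free and reloads during the two-hour incubation, so counts should return to around the untreated level. They could fall a little short if reloading is incomplete, or slightly exceed it if added IgE fills receptors that were previously vacant.

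Average the duplicate sections and express each condition as a percentage of the untreated count from the same biopsy, giving four paired comparisons. The exact percentages will vary with mast cell density and your staining threshold, but each biopsy should show the same order, with a marked reduction after FcεRI blockade and little or none after CD23 blockade.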